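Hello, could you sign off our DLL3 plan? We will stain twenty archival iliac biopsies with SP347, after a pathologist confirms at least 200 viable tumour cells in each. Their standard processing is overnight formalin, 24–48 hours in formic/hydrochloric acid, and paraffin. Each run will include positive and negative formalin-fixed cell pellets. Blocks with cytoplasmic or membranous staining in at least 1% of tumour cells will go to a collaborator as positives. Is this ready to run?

Hello, small biopsies usually raise the fear of too little tumour, but your pathologist's count takes care of that.

I am more concerned that the specimens pass through something severe which the controls skip. Controls vouch only for the steps that they share. Whatever the unshared step does goes unseen, and it is unsafe to assume that it can only make a test less sensitive.

Your pellets check the stainer but say nothing about the decalcifier. With a rule that accepts either compartment at 1%, any staining created by the acid would send a negative block to your collaborator as a positive.

This does happen with SP347 in cultured cells. One to two days in formic/hydrochloric acid can leave a negative line with stained membranes, even though it was fixed first, while true granular cytoplasmic staining gets weaker. We don't know the mechanism, or the frequency in biopsies.

So change the release rule before you start. Confirm each block's acid exposure, and score cytoplasm and membrane separately. Release blocks that meet your threshold with granular cytoplasmic staining. Report membranous-only blocks as "indeterminate, possible decalcification artefact", whether 1% or 100% of cells stain, and don't file them as negative either. Add negative, low and higher-expressing pellets that have had the same time in acid. For the held cases, another section of the same block won't help, so request undecalcified or validated, gently decalcified tumour, ideally from the same lesion.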